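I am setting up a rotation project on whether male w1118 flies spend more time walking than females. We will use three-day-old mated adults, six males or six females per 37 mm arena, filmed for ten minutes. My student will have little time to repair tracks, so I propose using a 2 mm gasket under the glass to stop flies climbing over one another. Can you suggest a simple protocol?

Swap the gasket for one that leaves 3 mm inside. At 2 mm these flies spend longer moving centrally and walk less straight, and female locomotion shifts roughly half again as much as male locomotion relative to normal variation. That can change your answer. Your student can skip most track repair by averaging the six flies and treating each video as one replicate, since label swaps have little effect on that mean. Whole-arena figures can hide changes in males, so report the centre separately from the 3 mm strip along the wall.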